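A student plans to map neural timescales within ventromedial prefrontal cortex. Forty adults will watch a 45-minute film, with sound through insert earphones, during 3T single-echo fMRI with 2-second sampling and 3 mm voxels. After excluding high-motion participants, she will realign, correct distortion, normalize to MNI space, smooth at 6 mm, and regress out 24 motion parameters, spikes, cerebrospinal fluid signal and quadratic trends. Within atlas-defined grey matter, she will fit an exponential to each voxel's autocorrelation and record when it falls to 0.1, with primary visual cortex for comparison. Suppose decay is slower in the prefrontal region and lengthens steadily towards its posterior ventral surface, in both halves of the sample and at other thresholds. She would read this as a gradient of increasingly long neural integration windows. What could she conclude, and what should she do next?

The autocorrelation of a voxel reflects everything that changes its signal, including neural activity, blood flow and measurement artefacts. Some concerns here are modest. Two-second sampling limits precision, but 45 minutes should reveal broad differences in slow decay. Agreement between sample halves makes chance unlikely. Agreement across thresholds adds little, because changing the threshold on a simple fitted exponential just rescales the same time constant.

The location of the gradient matters more. Posterior ventral prefrontal cortex lies close to the sphenoid and ethmoid sinuses, where air and tissue boundaries disturb the magnetic field. Single-echo signal loss tends to worsen towards that surface, and distortion correction cannot restore it. Weak signal alone would not explain her result, since a larger share of white thermal noise should generally shorten the estimated decay. However, signal in steep field gradients is also very sensitive to gradual changes in head position and breathing, which can produce slow fluctuations that lengthen it, though some labs find this lengthening in weak-signal regions and others do not. Nearby vessels and fluid may contribute too, and 6 mm smoothing could spread a surface artefact into a steady gradient.

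Her nuisance regressors will remove some of this, but they need not capture local, nonlinear field effects or slow respiratory changes. Primary visual cortex has much better field uniformity, so it does not control for the problem. Both halves of the sample share the same basic anatomy and would reproduce the same artefact.

She can conclude that the measured signal decays more slowly towards that surface, but there is a substantial risk that the gradient is not neural. I am confident that this design cannot separate the explanations, though unsure which dominates. Her next step should be to rescan a subset with multi-echo fMRI, using thinner slices and respiratory recording, and test whether the gradient persists in the echo-time-dependent signal after accounting for breathing and local dropout. Persistence would make longer neural timescales more credible, although vascular differences would still limit claims about integration windows.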